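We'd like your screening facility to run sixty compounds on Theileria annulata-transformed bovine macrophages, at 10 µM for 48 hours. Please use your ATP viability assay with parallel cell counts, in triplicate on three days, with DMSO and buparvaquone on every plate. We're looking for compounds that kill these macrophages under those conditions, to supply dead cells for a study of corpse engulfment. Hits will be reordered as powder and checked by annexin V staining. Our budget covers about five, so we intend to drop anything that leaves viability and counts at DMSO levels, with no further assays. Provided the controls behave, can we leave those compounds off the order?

The first thing I wonder is what a flat result could hide. These macrophages depend on the parasite for proliferation and survival, and a compound that damages Theileria may take several days to kill its host cell. Even buparvaquone may show mostly growth arrest at 48 hours. That would worry me in a search for antiparasitic drugs, but the purpose here is to obtain corpses at 10 µM in 48 hours, so a slower compound is a true negative.

Could the assay miss real killing within that window? ATP per cell can rise if cells enlarge or change their metabolism, and some compounds interfere with luciferase. However, the parallel counts do not depend on either. Conversely, recently dead cells might still be counted, but they would have lost much of their ATP. For both readings to match DMSO despite extensive death, two errors would have to coincide on three separate days.

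Cells just entering apoptosis could retain ATP and be counted, and a small dying fraction could disappear within the noise of a growing culture. Yet a compound that has achieved only that by 48 hours would be a poor source of dead cells. Loose attachment could cost some cells during handling, but that would tend to create apparent hits, as would simple growth arrest. Those affect which five are worth buying, and the planned annexin V staining with fresh powder will test whether they really kill.

I am confident that the screen measures what this project needs, at the dose and time that matter. Yes, provided the controls behave, leave the compounds with DMSO-level viability and counts off the order, with no further assays.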